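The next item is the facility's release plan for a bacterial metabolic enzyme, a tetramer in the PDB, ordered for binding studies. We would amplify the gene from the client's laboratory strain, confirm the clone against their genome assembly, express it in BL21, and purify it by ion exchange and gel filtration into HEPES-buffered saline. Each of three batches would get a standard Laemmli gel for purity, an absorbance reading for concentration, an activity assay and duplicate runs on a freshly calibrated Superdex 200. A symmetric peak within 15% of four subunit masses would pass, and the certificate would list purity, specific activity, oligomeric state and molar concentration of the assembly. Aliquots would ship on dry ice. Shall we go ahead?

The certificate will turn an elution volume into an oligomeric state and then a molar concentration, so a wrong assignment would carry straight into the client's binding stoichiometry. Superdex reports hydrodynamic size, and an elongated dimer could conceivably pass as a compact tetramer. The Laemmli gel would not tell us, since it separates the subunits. The PDB entry can fill that gap only if it describes our protein under our conditions, so we need to ask whether it does. It shows a crystal grown in another buffer, possibly from another strain's sequence. A substitution could alter assembly, and a new surface cysteine could link subunits without showing on a reducing gel. Even an identical sequence may associate differently in solution. Nor does the column exclude larger forms, because an assembly that comes apart during the run can elute late as one peak. Agreement between two indirect clues is too little for a number the client will treat as measured.

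We should go ahead with production, but make release depend on a mass measurement that is independent of shape. One SEC-MALS session on the first batch, in the delivery buffer with and without DTT, would supply that and test for disulfide-dependent assembly. We then certify what we find, stating buffer and concentration. Until then, we should list only apparent mass, provisional stoichiometry and molarity in subunits.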